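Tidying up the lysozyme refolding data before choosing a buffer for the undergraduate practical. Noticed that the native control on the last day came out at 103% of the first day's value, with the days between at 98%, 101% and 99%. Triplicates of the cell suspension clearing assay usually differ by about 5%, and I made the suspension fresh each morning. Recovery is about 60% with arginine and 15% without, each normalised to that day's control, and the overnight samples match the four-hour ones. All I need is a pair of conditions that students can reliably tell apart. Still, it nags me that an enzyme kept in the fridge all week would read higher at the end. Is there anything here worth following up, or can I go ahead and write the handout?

Nothing here needs following up, so I can write the handout. The controls span 98% to 103%, which is about the scatter of my triplicates, and a fresh cell suspension each morning could easily account for that. Lysozyme is stable for a week in the fridge, and each recovery is normalised to its own day's control anyway. The fourfold difference between 60% and 15% should survive student pipetting comfortably.

For the practical, I'll do the following:

1. I'll use the same buffer with and without arginine, keeping the protein concentration and dilution exactly as tested.
2. I'll allow four hours or overnight for refolding, whichever suits the timetable, since they give the same result.
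3. Each group will assay both conditions and a native control in triplicate, plus a blank without enzyme, and report recovery as a percentage of their own control.
4. I'll make the suspension that morning and tell students to mix it before every withdrawal, because the cells settle.
5. The handout will stress mixing immediately on diluting the denatured protein, and reading promptly after adding enzyme to the cells, since the initial rate is what counts.

I'll describe the expected result as roughly three to five times more activity with arginine, so nobody thinks that 52% means they've failed.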